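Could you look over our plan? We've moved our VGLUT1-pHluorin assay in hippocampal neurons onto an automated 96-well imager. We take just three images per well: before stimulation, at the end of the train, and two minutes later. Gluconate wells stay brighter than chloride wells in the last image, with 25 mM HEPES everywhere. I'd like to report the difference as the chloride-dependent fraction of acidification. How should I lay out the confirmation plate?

Fill it with chloride, gluconate and methanesulfonate wells, splitting each group between 5 and 25 mM HEPES. Uniform HEPES isn't enough, because the buffer that vesicles take up can limit their final pH once chloride is gone.

Collect full time courses, since one late image confuses slow recovery with stalled recovery. On sister coverslips, follow acidification during a rapid acid quench.

I'd expect either dilute HEPES or methanesulfonate to remove the lasting offset and leave the slowing, though supporting evidence is sparse. If so, report the rate change as your chloride effect.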